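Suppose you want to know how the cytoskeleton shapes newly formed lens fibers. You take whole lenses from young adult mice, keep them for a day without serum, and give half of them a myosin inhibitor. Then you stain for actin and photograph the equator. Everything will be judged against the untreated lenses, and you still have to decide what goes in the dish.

You might reach for 100 nanograms of FGF2 per milliliter, because that differentiates explants. Use one. Without any, packing deforms and extra protrusions sprout. But by five to twenty-five, you are already oversuppressing protrusions and crowding the tips, and your drug's effect may be hidden. The evidence is mostly visual, so check against a freshly fixed lens: you want smooth young hexagons with lamellipodia behind them. Be equally sparing with the inhibitor. Nitro-blebbistatin works at forty micromolar, yet at fifty the fibers look abnormal.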